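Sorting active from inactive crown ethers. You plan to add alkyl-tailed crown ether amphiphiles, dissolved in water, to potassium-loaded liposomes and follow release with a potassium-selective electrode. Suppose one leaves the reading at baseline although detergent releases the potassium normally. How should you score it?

Retest it from DMSO before scoring it. Certain urea-carboxylate amphiphiles move chloride out of POPC vesicles when dosed from DMSO, yet reportedly fail from plain water, and your crown ethers might do likewise. Add a 5 mM DMSO stock at 10 mol% relative to lipid, and subtract an equal-volume DMSO blank. Solvent findings vary among laboratories, so run the water stock alongside, with its own blank, at the same dose on the same vesicles. Record each stock's solvent and concentration. If only DMSO gives efflux, score the compound active and screen the rest from DMSO.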